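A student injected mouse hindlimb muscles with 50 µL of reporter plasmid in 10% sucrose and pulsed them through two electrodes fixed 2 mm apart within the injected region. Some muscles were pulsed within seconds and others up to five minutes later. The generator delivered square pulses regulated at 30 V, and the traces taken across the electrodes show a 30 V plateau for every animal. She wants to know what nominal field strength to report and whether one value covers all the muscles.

The answer follows from which electrical quantity the generator holds fixed.

1. Voltage, current and conductance are linked by V = I/G. Injecting sucrose lowers G, which then recovers over minutes in living muscle, probably as ions enter and the fluid spreads.

2. For a fixed electrode arrangement, the field scales with voltage. Its nominal value is E = V/d, where d is the electrode spacing.

3. When a generator fixes current, substitution gives E = I/(Gd). The field then falls as conductance recovers. That is the case in which pulses must follow injection immediately to retain the gain, and in which muscles pulsed at different times need separate field estimates.

4. Here the generator fixed voltage, and the traces confirm that it held 30 V in every animal. Conductance therefore does not enter the expression for nominal field. Its recovery appears in the current, I = GV, so muscles pulsed later would be expected to draw more current at the same voltage.

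5. The ordinary calculation applies. Converting the spacing gives d = 0.2 cm, and E = 30 V / 0.2 cm = 150 V/cm.

6. Both voltage and spacing were the same throughout, so that value covers every muscle. Multiplying it by a ratio of baseline to pulse conductance would introduce a voltage increase that never occurred.

She should report a nominal field of 150 V/cm, with no correction for delay, together with the voltage, electrode geometry, pulse duration, pulse number and range of injection-to-pulse intervals. The word nominal carries its usual meaning: the field around small electrodes is not uniform, and some voltage is lost at their surfaces. The calculation describes the applied pulses, while expression remains something to measure in each muscle.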